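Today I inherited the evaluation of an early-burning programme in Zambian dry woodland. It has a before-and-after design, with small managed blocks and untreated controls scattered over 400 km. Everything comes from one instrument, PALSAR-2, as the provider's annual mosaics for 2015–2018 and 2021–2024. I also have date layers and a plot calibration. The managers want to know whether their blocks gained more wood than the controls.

Ordinarily I would average each period, include soil moisture as a covariate, and trust the controls to absorb the rest, but my blocks and controls often lie under different satellite paths. A path offset could therefore become a treatment effect. Averaging merely weakens it, and the covariate may miss it, probably partly because these mosaics were adjusted before release. I should let disagreement among year pairs show me which acquisitions to distrust.

First I'll aggregate the whole landscape to hectares in linear power. For each of the 16 before–after pairings, I need 100 × (after − before) / (before × years elapsed).

Next comes a window, initially 240 km across track by 90 km along, so that my small blocks barely influence its statistics. Splitting each map by the number of days between observations gives one segment per path combination.

For every segment I'll record the first and third quartiles, to catch things like floods. For subtler shifts, I'll record the fraction of pixels above 10 Mg C/ha whose change exceeds the median over all pairings. A segment is suspect if any of these falls outside its 10th–90th percentile range among all segments and pairings there. I'll repeat at shifts of one-third of the window's width or height, removing an area from a pairing when over half its windows call it suspect.

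Back at full resolution, each year's weight is its number of remaining pairings, from zero to four. I'll average backscatter and dates with those weights, convert both composites to biomass, subtract, and divide by the local interval. For uncertainty, I'll model weighted standard error against backscatter at stable sites and propagate it with calibration error.

Before comparing treatments, I want faded seams, quiet stable sites and intact known clearings. The advantage over moisture correction is unquantified, so I'll try both at those sites, and vary my window and cutoffs. An offset lasting a whole period would still escape me.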